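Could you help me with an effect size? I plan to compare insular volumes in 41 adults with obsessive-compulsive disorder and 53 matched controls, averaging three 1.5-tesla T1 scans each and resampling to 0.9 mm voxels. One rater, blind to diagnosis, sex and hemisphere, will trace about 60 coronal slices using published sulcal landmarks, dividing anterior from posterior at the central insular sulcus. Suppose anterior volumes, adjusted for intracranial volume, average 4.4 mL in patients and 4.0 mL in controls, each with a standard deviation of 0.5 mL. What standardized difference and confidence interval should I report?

Let's follow the insula from scanner to number. Averaging three aligned scans reduces noise, while resampling slightly blurs the border between gray and white matter in both groups. Sixty slices cover about 54 mm, roughly the insula's length, so little should be left behind. Tissue near the central insular sulcus can then be assigned to either subregion, and finally we adjust for head size.

Could our rater's habits at that boundary create the difference? Consistently generous tracing would shift or scale both groups, leaving the standardized difference essentially unchanged. Random tracing error is already in the 0.5 mL standard deviation and tends to shrink the effect. To manufacture 0.4 mL, the rater would need to favor patients by 10%, roughly several slices' worth, which is implausible with blinding and published landmarks. A second rater would document reproducibility, but we don't need one for this calculation.

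So we divide 0.4 by the pooled standard deviation of 0.5 and get 0.80. Its standard error is the square root of (1/41 + 1/53 + 0.64/188), or 0.216. We report Cohen's d = 0.80, with an approximate 95% confidence interval of 0.38 to 1.22 (Hedges' g = 0.79), alongside the adjusted difference of 0.40 mL (0.19 to 0.61).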